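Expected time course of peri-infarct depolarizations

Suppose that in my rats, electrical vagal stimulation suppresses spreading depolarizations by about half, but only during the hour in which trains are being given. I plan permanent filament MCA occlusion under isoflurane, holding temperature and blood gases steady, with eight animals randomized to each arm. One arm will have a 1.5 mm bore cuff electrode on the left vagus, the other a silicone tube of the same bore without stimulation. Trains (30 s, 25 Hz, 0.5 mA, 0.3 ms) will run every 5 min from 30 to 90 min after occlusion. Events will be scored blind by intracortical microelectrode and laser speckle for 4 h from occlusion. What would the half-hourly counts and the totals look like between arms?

If this experiment gave a misleading answer despite steady physiology and blind scoring, I would look first at the sham, since there is no untouched nerve to compare it with. Dissection or the tube might stimulate or injure the vagus and shift the control rate. To hide your effect, though, that would have to mimic a good part of an hour of repeated electrical trains. A 1.5 mm bore is loose around a rat vagus roughly half a millimetre across, handling discharges are brief, and both arms get the same dissection and bore. It is unlikely to alter the comparison, and would not switch on at 30 minutes and off at 90.

The other route to a wrong conclusion is reading the total alone. Stimulation covers only a quarter of the recording, so the overall reduction is half the share of events that would normally fall in that hour. With a constant rate, that is 12.5%. Depolarizations tend to be more frequent early, so if the hour holds roughly 30–40% of them, the reduction is 15–20%. The total could approach a halving only if nearly all events fell in that hour.

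Expect the arms to match at 0–30 minutes, the stimulated arm to run at about half the sham rate at 30–60 and 60–90 minutes, and the arms to match again over the remaining five bins, with no rebound under your assumption. As a rough illustration, sham counts of 2, 2, 2, 1.5, 1, 1, 0.5 and 0.5 per rat would become 2, 1, 1, 1.5, 1, 1, 0.5 and 0.5, giving totals of 10.5 and 8.5. The cumulative curves would separate during stimulation and then run parallel. With eight rats per arm, individual bins will be noisy and the totals may well not differ significantly, so make the pooled 30–90 minute count your primary comparison.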